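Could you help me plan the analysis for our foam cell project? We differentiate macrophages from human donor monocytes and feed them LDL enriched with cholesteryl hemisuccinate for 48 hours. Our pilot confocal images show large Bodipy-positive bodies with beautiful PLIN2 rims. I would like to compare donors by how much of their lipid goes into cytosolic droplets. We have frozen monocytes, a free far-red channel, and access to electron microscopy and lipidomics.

Use that free channel to test the rimmed bodies themselves for a lysosomal membrane. In RAW264.7 macrophages given these particles, PLIN2 (ADRP) can form convincing rings around lipid that other evidence places in endolysosomes. Counting rims could therefore misassign most of your lipid. The evidence involves one cell line at high doses, and findings elsewhere are mixed, so establish whether it applies to your cells.

1. Load cells from each donor for 24 to 48 hours. Include acetylated LDL as a true droplet control and native LDL as a baseline. Keep serum present to limit baseline loading, and monitor viability because the hemiester is toxic.
2. Stain Bodipy, PLIN2 and LAMP-2 together. Separate coverslips cannot tell you whether one body carries both proteins.
3. Draw intensity profiles across the bodies in single confocal slices. Choose a LAMP-2 ring threshold that leaves the acetylated LDL droplets negative. LAMP-2 peaks on both sides of a Bodipy core indicate an endolysosome, however good the PLIN2 rim looks.
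4. Call a body a droplet only if it has PLIN2 and lacks a LAMP-2 ring. For each cell, divide each class's summed volume by total Bodipy volume. Report double-positive and unresolved bodies separately, and then compare donors.
5. Confirm the assignment by electron microscopy. Loaded endolysosomes have a bilayer around dense contents, while droplets have only a monolayer.
6. Measure the cholesteryl linoleate-to-oleate ratio against your input LDL and controls. Trapped esters stay rich in linoleate, whereas hydrolysis and re-esterification favor oleate.
7. Chase parallel wells for 96 hours without particles. Droplets should be substantially depleted, while trapped lipid persists.

Large size hints at trapping but cannot settle it. For now, describe the pilot images as showing "ADRP-decorated neutral lipid structures" and leave the compartment unassigned, noting that endolysosomes are likely.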